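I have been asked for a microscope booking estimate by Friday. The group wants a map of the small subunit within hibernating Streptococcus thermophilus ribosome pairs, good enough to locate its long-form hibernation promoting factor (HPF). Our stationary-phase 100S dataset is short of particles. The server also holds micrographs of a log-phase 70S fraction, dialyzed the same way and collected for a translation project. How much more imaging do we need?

A dialyzed 70S fraction from a bacterium with long HPF can be rich in real dimers, even when the cells were growing. The probable reason is that a single ribosome carries an HPF dimer down the gradient, and the unused binding domain later catches an empty ribosome. If I budget from the 100S data alone, I may request particles we already own.

So I will open the translation dataset first. In a subset of each collection, I will count dimers (D) and monomers (M) by hand and calculate 2D/(2D+M), the share of ribosomes paired on the grid. Dimers per micrograph times the number of micrographs gives a rough supply. I need that count because the effect is known from just one species and protocol.

Next I will check the picker against my marks, picking manually if it fails, and require a consistent 30S–30S contact. I will classify both sets together with their origins labeled. If the origins mix across classes, I can pool them and refine under a soft 30S mask. The booking should cover whatever shortfall remains.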